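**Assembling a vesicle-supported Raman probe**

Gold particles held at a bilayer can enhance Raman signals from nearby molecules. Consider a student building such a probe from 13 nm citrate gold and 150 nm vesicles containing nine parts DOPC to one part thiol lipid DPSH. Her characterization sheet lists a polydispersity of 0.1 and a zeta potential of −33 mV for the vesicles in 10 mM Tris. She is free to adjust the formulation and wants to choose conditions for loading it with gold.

The minus sign on the zeta potential governs this preparation. It comes from the phosphate of DPSH, and citrate gold has the same sign. With so little electrolyte present, the surfaces repel before sulfur can reach metal. Merely combining them will therefore yield little attachment, while adding salt risks aggregating the colloid.

The student should build a cationic membrane by including DOTAP, using 65 parts DOPC, 25 parts DOTAP and 10 parts DPSH by mass. Its zeta potential should approach +40 mV at neutral pH. Having checked this, she adds 100 µL of extruded vesicles at 3 mg/mL to 220 µL of stirred sol containing roughly 1 mM gold atoms. Two hours of stirring at room temperature completes the procedure. Her particle sizes may call for another ratio, so she should find the greatest loading that avoids aggregates.

Successful loading gives a single narrow size distribution, a Z-average a few tens of nanometres above that of the bare cationic vesicles, and a reduced positive potential. Since DOTAP also binds gold, attributing attachment to sulfur requires a control without thiol.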